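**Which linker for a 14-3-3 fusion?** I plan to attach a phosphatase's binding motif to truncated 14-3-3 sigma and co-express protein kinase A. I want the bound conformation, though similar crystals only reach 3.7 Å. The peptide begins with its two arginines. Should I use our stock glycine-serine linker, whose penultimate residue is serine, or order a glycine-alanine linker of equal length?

**Best answer:** Ask whether a supposedly passive component can react under your conditions. If it can, the preparation may contain forms that you never designed, and you may identify them as something else. People who prepare peptides for mass spectrometry meet this with amine bases, whose trace aldehydes attach to the peptides and produce easily misassigned peaks.

Your supposedly passive component is the linker, which will spend hours with abundant kinase. The stock version could provide a rival phosphopeptide, and at your resolution you might report its conformation as the motif's.

Order the glycine-alanine version. A linker serine just ahead of arginines looks like a normal site when read backwards. Protein kinase A can apparently phosphorylate it, and it can lie reversed in the groove, with its phosphate in the customary pocket. The evidence is thin, and the replacement is a logical precaution that hasn't been tested. Check that the cloning junctions add no serine or threonine either. When you get a map, count residues from the domain's conserved C-terminal tryptophan to the phosphate and refine both chain directions, which should confirm the intended assignment.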